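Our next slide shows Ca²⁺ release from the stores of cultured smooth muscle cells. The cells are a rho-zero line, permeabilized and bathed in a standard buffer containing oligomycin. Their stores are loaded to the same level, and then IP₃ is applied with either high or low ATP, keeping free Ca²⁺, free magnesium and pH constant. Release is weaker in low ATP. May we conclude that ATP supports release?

Seeing oligomycin, you should recall how it can mislead us. In respiring cells, blocking the synthase backs electrons up in the respiratory chain. The resulting reactive oxygen species can suppress Ca²⁺ signals and pass for ATP shortage. Not every laboratory finds this, so in such cells you would check by measuring those species and repeating each inhibitor with a mitochondrial antioxidant.

But look at the cell line. Rho-zero cells lack mitochondrial DNA and have no working respiratory chain, so there is no electron flow for oligomycin to back up. Nor are we inferring ATP loss from a drug's effect. We set the concentration ourselves, in otherwise matched buffers.

So we carry on with the ordinary analysis, and we need no antioxidant arm. Measure the fraction of stored Ca²⁺ released over a fixed interval, and average it within each independent culture. Calculate 1 − low/high, and report the mean across cultures with its confidence interval. If the reduction is consistent, then yes, ATP supports IP₃-evoked release in this preparation over the range we tested.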